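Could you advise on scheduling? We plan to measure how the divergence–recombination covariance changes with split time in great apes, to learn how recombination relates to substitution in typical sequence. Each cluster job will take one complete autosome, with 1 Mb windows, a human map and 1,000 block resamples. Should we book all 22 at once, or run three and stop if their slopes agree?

Before counting jobs, consider that each one reduces a varied population to a single figure. When a subset behaves differently, its contribution gets spread over everyone, and repetition reproduces the mistake. In reward-search tasks, for instance, hiding a demonstration leads some adults, for reasons unknown, to repeat all its choices, even the bad ones. Averaged with the rest, they look like evidence of widespread forgetting.

Your influential subset is the chromosome ends, which recombine heavily and diverge about 5% faster. Every autosome has ends, so three positive slopes, or 22, could agree while all misrepresenting the interior.

With the ends removed, the covariance can change sign and become increasingly negative at deeper splits, which would fit purifying selection slowing substitution where recombination is high. The evidence is narrow and other labs' results are mixed, so check each chromosome yourself.

Schedule a cheap first pass that plots divergence along every autosome and locates any upturns. Where the fast regions are terminal, book both a full-length and a middle-half analysis, with time for a few alternative cutoffs. Within each analysis, resample the same blocks for all species pairs. Cover all 22, and keep the interior and full-length slopes separate in your report.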